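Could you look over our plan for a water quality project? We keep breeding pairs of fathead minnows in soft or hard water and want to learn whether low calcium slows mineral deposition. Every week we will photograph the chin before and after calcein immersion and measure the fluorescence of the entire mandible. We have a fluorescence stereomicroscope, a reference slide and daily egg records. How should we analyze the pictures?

A quick whole-mandible result could report a change in skin as a change in bone. Breeding male fatheads carry keratinized tubercles on the snout and often the chin. In zebrafish, dead tubercle caps take up calcein, go dark within a day when shed, and stain again after 7–14 days. Baseline subtraction cannot remove such a fluctuating signal. The staining and timing may differ in your species, so follow a few fish daily and section a stained chin.

At each session, locate tubercles in both sexes under reflected light and fluorescence, from below and from the side. For each fish, exclude from all images every spot that ever carries one, whether it glows or not, plus a border covering its halo. Choose bone and background regions outside those spots, using consistent landmarks.

Calculate F = (mean bone − mean background) / mean reference, then subtract the value before immersion from the value after. If the result follows tubercle brightness or dips after spawning, suspect leftover contamination. Confirm any hardness effect by histology or micro-CT.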